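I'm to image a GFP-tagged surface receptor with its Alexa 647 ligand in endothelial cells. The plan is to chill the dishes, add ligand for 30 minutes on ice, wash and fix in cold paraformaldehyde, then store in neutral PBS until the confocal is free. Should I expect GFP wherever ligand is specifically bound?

I'll be comparing an acid-sensitive tag with a stable dye in cells that nobody has opened. Solutions can fail to reach buried material, which is probably why coarse cellulose dissolves incompletely in acid and reads low in glucose. Lysosomal GFP can likewise stay dark after fixation and neutral storage, possibly because its membrane keeps the interior acidic, and the receptor then seems to have left its ligand.

But that requires the pair to have entered an acidic compartment. On ice, endocytosis is effectively stopped. My bound receptors will sit in the plasma membrane, with near-neutral surroundings on both sides.

So I expect a ligand outline that coincides with surface GFP. I'll fix, store and image as planned, without permeabilizing.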